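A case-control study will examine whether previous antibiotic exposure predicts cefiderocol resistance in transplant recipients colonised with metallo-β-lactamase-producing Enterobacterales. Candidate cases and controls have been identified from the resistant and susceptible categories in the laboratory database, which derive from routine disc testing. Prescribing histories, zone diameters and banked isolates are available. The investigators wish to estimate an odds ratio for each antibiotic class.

These database categories come from zones on agar, which can make susceptible metallo-β-lactamase producers look resistant, even below the area of technical uncertainty. Many apparent cases could therefore be controls, distorting every odds ratio. Before assigning groups, we will retest all isolates with resistant or uncertain zones by iron-depleted broth microdilution. Cases will require an MIC above the current breakpoint of 2 mg/L, and isolates at or below it will qualify as controls. Because evidence on the error rate is limited, we will report our own reclassification counts.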